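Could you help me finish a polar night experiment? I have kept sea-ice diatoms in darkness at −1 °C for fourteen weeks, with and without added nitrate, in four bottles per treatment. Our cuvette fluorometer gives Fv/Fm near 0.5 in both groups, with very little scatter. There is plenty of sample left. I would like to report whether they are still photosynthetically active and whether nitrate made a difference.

Your first priority is a rapid light curve on every bottle. After so long in darkness, the remaining photosystem II can give a normal-looking ratio without sustaining measurable electron flow. Close replicates cannot exclude that.

Read Fv/Fm after a fixed dark period of at least five minutes, then give the same cold aliquot nine 20-second light steps, rising high enough to saturate fresh diatoms. For each irradiance E, calculate relative transport as rETR = 0.5 × E × (Fm′ − F)/Fm′, with F read just before the flash and Fm′ at its peak.

If the cells respond, fit rETR = E/(aE² + bE + c) and compare treatments using rETRmax = 1/(b + 2√(ac)). If they don't, verify the instrument with filtered seawater and active algae, report undetectable transport, and drop the nitrate comparison of photophysiology for that date.

Count pigmented and empty cells as supporting evidence. To distinguish dormancy from death, repeat the curves over a week or more in favourable light. For dates with Fv/Fm alone, claim only that variable fluorescence persisted.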